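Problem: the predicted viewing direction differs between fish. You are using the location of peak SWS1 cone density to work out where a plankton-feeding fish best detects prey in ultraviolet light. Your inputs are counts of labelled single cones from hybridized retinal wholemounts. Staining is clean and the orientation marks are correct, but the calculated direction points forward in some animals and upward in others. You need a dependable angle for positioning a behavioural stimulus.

Hybridized wholemounts show only the cones that survived processing and took up label. Patchy loss can create false peaks, and your angles would inherit them.

Use the labelled tissue to verify that SWS1 occupies virtually all single cones in every region. If so, count single cones in fixed, unhybridized retinas, preferably the partner eyes. Divide by frame area, smooth, and recalculate the angles from those peaks.

Cell loss is a likely but unproven cause, so inspect the original low-density patches in brightfield for missing cones before concluding that individuals differ.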